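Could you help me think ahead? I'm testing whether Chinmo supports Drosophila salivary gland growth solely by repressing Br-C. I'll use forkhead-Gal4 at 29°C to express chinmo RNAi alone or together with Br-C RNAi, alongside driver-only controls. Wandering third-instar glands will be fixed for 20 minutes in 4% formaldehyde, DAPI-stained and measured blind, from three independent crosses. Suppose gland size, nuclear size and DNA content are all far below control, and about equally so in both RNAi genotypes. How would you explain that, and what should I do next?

Your three measurements largely report one process, the endocycling that builds these cells. If Chinmo supported it solely by repressing Br-C, removing Br-C should restore much of the growth. So the question is what else could hide a rescue.

One possibility is that two hairpins share the Gal4 and silencing machinery, leaving enough Br-C to block growth. Your double knockdown would itself argue against serious dilution, because weaker chinmo RNAi should make the glands larger, yet they remain equally small. Forkhead-Gal4 at 29°C is also a strong, early driver. The Br-C hairpin could still be ineffective against derepressed Br-C, but the residual protein would have to sustain essentially the whole defect. With a working hairpin, I'd expect at least some recovery if Br-C were the only route, so this is the less likely explanation, though worth a stain.

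The other possibility is that losing Br-C stunts the glands by itself, replacing one defect with another. However, Br-C normally rises during the third instar, after many of the endocycles, and mainly directs glue production and metamorphic responses. Its loss is unlikely to mimic a severe growth failure.

I'd therefore read the result as evidence that Chinmo supports gland growth through something besides Br-C repression, either by promoting growth and endocycling or by repressing another inhibitor. It wouldn't exclude a contribution from Br-C. Next, stain all genotypes with a Br-C core antibody in second or early third instar, when controls should be nearly negative, chinmo RNAi glands positive, and double knockdowns negative again. Include Br-C RNAi alone, and chinmo RNAi with a neutral second hairpin. If Br-C is gone and the glands stay small, look for premature expression of E93, a plausible second target, and test whether knocking it down, with and without Br-C, restores growth.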